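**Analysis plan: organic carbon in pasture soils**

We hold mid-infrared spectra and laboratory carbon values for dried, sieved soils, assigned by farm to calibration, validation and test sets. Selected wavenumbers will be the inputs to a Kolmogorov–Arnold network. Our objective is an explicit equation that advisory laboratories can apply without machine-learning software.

The primary model will use Chebyshev, power or Gaussian radial edges, chosen by cross-validation, so that training directly produces the equation. We prefer this because pykan's conversion of splines can succeed or fail across runs with the same seed. Seeding will precede weight initialisation. Inputs will be mapped to [−1, 1] by training ranges, with excursions clipped and flagged.

A spline model will serve as comparator. Its conversion failure rate is poorly established, so we will measure it over ten seeds. Three, including the worst and any publication candidate, will each receive six identical runs spanning shared and separate processes, with network agreement verified. Every conversion will follow a complete calibration pass and receive 200 joint refitting steps without sparsity regularisation. All equations will be retained as generated.

Validation measures will be accuracy, term count and fidelity, defined as R² for predicting the parent network's outputs. Fidelity below 0.5 will provisionally define failure. Selection will precede testing. We will publish coefficients, seed and test score, with separate within-seed and between-seed medians, ranges and failure counts.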